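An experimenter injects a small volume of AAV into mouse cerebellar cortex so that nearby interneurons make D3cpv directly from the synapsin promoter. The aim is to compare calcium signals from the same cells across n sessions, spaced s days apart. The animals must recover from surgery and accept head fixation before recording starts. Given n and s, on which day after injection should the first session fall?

The customary answer, day 21, assumes that expression only improves with time and ignores how long the cells survive. Each recording actually requires both enough indicator and a healthy cell, so time is bounded on both sides.

The lower bound comes from brightness and recovery. With injection as day 0, these interneurons are bright by days 3–4. Allowing about three days of recovery, then head-fixation training and mapping on days 3–4 in well animals, gives an earliest session of about E = 5.

The upper bound comes from damage. Axons bleb, and cells die two to four days later. Usability may end around day 6, or around day 12 if 15% mannitol is given intraperitoneally at 30 mL/kg, 15 minutes before the virus. Allowing for variation gives a deadline of D = 5 or D = 10, respectively.

A series starting on day t contains n − 1 gaps and ends on day t + (n − 1)s. Requiring it to end by D gives:

E ≤ t ≤ D − (n − 1)s.

For two sessions two days apart, mannitol permits a start on days 5–8. Without it, t would have to be at least 5 and at most 3, so no schedule exists. Day 21 fails either way.

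To apply this result, proceed as follows.

1. Measure D for your batch, dose and surgery, since the default values are weakly established and other preparations may last much longer. Take stacks every two to three days from day 3, and subtract two to three days from the first beading, swelling or cell loss.
2. Choose t within the bounds, leaving a spare day if possible.
3. Keep E small by habituating before surgery, with an earlier headplate operation if training is lengthy.
4. Verify health with stacks at every session and three days after the last, because brightness and resting calcium cannot establish it. Flag recordings shortly preceding damage, and inspect unimaged fields to assess photodamage.
5. Counterbalance treatments, since any deterioration falls mostly on later sessions.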